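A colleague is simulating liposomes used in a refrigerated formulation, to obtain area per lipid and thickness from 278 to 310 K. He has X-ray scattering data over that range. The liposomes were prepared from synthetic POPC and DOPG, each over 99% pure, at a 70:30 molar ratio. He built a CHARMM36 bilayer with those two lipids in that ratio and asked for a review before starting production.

Keep the composition as built and run the temperature series, checking convergence and agreement with the scattering data as usual. Excess cold ordering can arise when a diverse natural extract is cut down to its dominant chains. There, preserving the saturated fraction and replacing 18:1 Δ11 with the more centrally kinked Δ9 may help, though results are mixed and need checking against the full mixture. These liposomes contain only two synthetic lipids, both already modeled in their true proportions. No chain variety was lost, so there is nothing to compensate for.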